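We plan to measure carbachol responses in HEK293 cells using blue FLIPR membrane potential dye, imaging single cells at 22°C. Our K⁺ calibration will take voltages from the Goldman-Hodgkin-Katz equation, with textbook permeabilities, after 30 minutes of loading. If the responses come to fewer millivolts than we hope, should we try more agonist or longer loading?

Consider first which numbers you've supplied without measuring them. A fit accommodates a mistaken constant by distorting its other parameters. Models of arm reaching that hold noise constant, when it probably varies, appear to blame too much on movement execution, yet still reproduce average learning.

Your constants are the permeabilities. If the Na⁺ and Cl⁻ terms are too generous, each step is credited with too few millivolts, and a healthy response will look feeble.

Before changing the experiment, refit ln(F/F0) against ln[K⁺], keeping steps above 10 mM and allowing an intercept. This Nernst calibration can land within about 10% of voltage clamp, but needs K⁺ to dominate, which even HEK cells don't assure. Its slope is |z|, the size of the dye's apparent charge, and ΔV = (25.4 mV/|z|) × ln(F/F0). Compare both calibrations with 0.7. A value of 1 or more points to understated responses. One well below 0.6 could double them or worse, so check it electrically before accepting the larger answer.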